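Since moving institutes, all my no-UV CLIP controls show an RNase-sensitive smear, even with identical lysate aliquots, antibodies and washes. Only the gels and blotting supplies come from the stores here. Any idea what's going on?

My best bet is the membrane. CLIP relies on nitrocellulose retaining protein and its crosslinked RNA while most free RNA passes through. Some uncrosslinked RNA always survives the washes, so a membrane that holds it gives an RNase-sensitive smear without UV. Check the box, because stores may be supplying nylon or a different nitrocellulose. Positively charged nylon binds RNA avidly, and some nitrocellulose products also retain enough to give a visible smear.

The quickest test is to run duplicate sets of labelled UV and no-UV eluates on one gel, each with a lane of labelled, fragmented, protein-free RNA. Cut the gel in half and transfer one set to the new membrane and the other to a sheet from your old lab, then image them together. If only the new membrane shows the free RNA and the no-UV smear, order your old product by its exact catalogue number. If you can't trace it, 0.45 µm Amersham Protran is a common CLIP choice, but test it the same way.

Should both halves show the smear, look at the gel and transfer buffer. Different gel chemistry changes where free RNA runs, and different transfer conditions can change how much stays on the membrane. Go back to your previous system, or use a 4 to 12% Bis-Tris gel in MOPS with wet transfer in Bis-Tris/Bicine buffer and 10% methanol, at 30 V for two hours or overnight in the cold. Borrowing a gel and buffer along with the membrane will save you a round of waiting.

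If it still persists, send half an eluate to your old lab. A clean blot there confirms a problem in your gel or transfer, while a smear sends you back to sample handling, where I'd first remake the high-salt wash.

The smear needn't spoil your libraries. On nitrocellulose, a UV signal roughly five times the no-UV signal or better is usually workable, and modest retention tends to have little effect on enrichment over size-matched input. That is less certain without input normalisation. Before committing precious samples or discarding data, make libraries for a familiar protein on both membranes and check that they agree about as well as replicates. Check the inputs for foreign sequences too, since a membrane with a clean blot can still carry contaminating RNA of its own. Once you find a good membrane lot, buy enough for the whole project.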